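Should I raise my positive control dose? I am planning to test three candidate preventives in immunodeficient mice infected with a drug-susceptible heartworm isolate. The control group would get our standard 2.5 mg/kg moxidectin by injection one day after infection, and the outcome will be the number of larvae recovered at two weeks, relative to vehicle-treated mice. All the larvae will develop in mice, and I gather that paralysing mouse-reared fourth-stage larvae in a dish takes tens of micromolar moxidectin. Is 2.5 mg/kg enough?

Keep the control at 2.5 mg/kg. Moxidectin given at that dose just after infection removes most of the larvae from these mice, which is exactly what you need a positive control to do.

The figure you mention matters when someone carries concentrations from cultured larvae into a motility assay on host-reared ones. Mouse-reared fourth-stage larvae are over a hundred times less sensitive to paralysis by moxidectin than cultured larvae of the same age, so a series built around the cultured IC50 can miss their response altogether. That job calls for a small comparison of the two sources, reaching about 300 times the cultured value if solubility permits.

You, however, are dosing the animal on day one, when the larvae are younger, and counting how many you recover. Your dose is already established for that purpose and owes nothing to a cultured IC50. Weak paralysis in a dish does not mean failure in a mouse, and it gives you no factor by which to scale an injection. Treat on day one as planned, and compare recovery with the vehicle group at two weeks.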